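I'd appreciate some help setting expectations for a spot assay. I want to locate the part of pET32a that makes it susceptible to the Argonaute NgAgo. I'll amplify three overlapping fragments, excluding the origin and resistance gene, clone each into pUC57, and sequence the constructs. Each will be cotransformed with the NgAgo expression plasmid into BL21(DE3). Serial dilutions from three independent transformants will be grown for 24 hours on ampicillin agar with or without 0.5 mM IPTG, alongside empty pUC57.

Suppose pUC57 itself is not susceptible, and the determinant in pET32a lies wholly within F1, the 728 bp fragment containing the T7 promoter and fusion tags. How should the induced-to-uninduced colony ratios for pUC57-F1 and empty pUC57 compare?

F1 should transfer susceptibility to pUC57, so inducing NgAgo should eliminate that plasmid and reduce colony numbers on ampicillin.

However, F1 also puts a T7 promoter on a very high-copy plasmid, and inducing that in BL21(DE3) can suppress colonies without any NgAgo. This pushes in the same direction, so it would not reverse the comparison, but it could mimic elimination. Include pUC57-F1 with an empty expression vector before attributing the drop to NgAgo.

The expected ordering holds: pUC57-F1 should give a ratio well below one, while empty pUC57 should stay much closer to one.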